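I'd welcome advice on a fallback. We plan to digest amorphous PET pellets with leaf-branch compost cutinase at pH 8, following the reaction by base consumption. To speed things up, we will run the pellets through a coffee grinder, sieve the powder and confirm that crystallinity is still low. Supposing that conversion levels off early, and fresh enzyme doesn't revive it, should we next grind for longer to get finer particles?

Your fallback repeats a treatment on the assumption that it does just one thing. If the treatment also does harm that your check overlooks, more of it may deepen the problem while the check goes on reassuring you.

Grinding exposes more surface, but it can also convert PET's readily digested mobile amorphous fraction into a resistant rigid one, probably through frictional heat. Crystallinity need not rise. A longer run could therefore cost you further conversion, and lead you to abandon a capable enzyme.

Look at the powder first. Run it beside unground pellets by differential scanning calorimetry, in triplicate at 10 °C/min, and measure the height of the heat-capacity step at the glass transition on the first heating. Divide by 0.405 J/(g·K) for the mobile fraction, then subtract that and crystallinity from one for the rigid fraction. A shift from mobile to rigid beyond measurement uncertainty disqualifies the batch.

Next, mill fresh pellets pre-frozen in liquid nitrogen, keeping them cold, and repeat the scans. Digest both powders at the same sieve fraction. If this is your problem, product release should follow the mobile fraction.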